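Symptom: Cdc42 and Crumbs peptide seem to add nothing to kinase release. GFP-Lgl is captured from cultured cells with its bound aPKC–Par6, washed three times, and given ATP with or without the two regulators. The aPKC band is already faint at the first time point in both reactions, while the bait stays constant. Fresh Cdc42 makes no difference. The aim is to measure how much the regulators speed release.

Likely cause: After isolation, most complexes act as though their nucleotide pocket is empty. ATP then skips the slow ADP departure that the regulators seem to promote, and cooling alone will not prevent this.

Remedy: Preload the beads with 10 µM ADP in buffer containing 10 mM MgCl2. At 16 °C, add regulators, immediately follow with 100 µM ATP, and sample over 15 minutes.

Check: Occupancy is inferred, so test ATP alone with and without preloading. Loading should strongly suppress release. If an early drop persists, load longer or raise the ADP.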